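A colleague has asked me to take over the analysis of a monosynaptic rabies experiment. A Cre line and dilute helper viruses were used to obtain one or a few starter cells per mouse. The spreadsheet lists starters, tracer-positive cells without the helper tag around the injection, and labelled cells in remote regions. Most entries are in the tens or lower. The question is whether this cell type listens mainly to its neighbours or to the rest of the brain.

My first instinct is to call every untagged cell an input, but that would favour the neighbours. Helpers can make a little TVA without Cre, enough for tracer entry but apparently without enough tag to stain or glycoprotein for distant spread. Neither split-ATG design nor clean pseudotyping rules this out, and at these counts it could be the whole local signal.

So I need several mice without Cre, matched for batches, doses, coordinates, sampling and survival time. Controls collected earlier would understate the problem, because labelling builds up. I'll count their local cells, B, and check that remote regions are blank.

With L as local cells excluding starters and D as distant cells, my estimate is (mean L − mean B)/mean D, bootstrapping animals in both groups. Next I'll calculate (L − Bmax)/D per brain, using the highest control count, though that isn't a strict ceiling. Any brain with L at or below Bmax stays in, labelled locally indistinguishable from background.

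Until I have controls, the raw ratio is only an upper estimate, and I won't say that neighbours dominate.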